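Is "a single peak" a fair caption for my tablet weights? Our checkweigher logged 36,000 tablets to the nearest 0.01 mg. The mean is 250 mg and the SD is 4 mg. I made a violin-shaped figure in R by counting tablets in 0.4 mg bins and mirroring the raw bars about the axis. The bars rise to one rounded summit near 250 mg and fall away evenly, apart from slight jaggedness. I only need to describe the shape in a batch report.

Yes, that caption describes your figure fairly.

A single bulge becomes doubtful when a plotting function has smoothed the data heavily. Default `vioplot`, for instance, can merge two equal groups about 2.5 within-group standard deviations apart, even with tens of thousands of observations. A figure made that way calls for a dip test and a different plot.

Yours consists of raw counts in bins one tenth of the overall SD wide. It is a finely binned histogram, and mirroring adds no smoothing. Two substantial peaks a few milligrams apart would lie many bins from each other, so the bins could not blend them. You can read it in the ordinary way and finish the report.

1. Keep the figure, and make sure its axis covers the lightest and heaviest tablets. Label the weight axis and explain that bar length represents the count.

2. Read the overall outline. A bin holding N tablets fluctuates by roughly √N, so differences of a few dozen between bars holding over a thousand are ordinary counting noise. Slight jaggedness does not amount to extra peaks.

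3. Give the number of tablets, the mean, the SD and the observed range. The mean and SD suit a symmetrical distribution with one summit, and your relative SD is 4/250, or 1.6%.

4. Say how the figure was drawn, so that nobody mistakes it for a smoothed density. A suitable caption is: "Mirrored histogram of 36,000 tablet weights in 0.4 mg bins, showing a single, approximately symmetrical peak near 250 mg (SD 4 mg), with no visible evidence of multimodality."

5. Keep the claim about shape. Tablets from punches with slightly different average weights can still form one peak, so the figure does not establish that every punch behaves identically. Your batch description does not need that stronger claim.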